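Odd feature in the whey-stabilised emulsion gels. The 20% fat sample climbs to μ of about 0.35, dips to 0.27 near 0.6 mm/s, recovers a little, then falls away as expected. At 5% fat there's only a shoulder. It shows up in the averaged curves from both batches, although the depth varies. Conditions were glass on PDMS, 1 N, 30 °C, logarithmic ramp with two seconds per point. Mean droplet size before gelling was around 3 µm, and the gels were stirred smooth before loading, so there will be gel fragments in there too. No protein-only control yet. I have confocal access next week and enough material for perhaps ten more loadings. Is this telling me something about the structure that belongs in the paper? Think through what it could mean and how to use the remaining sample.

It could be structural, but I'd rule out a start-up effect before claiming that. At 0.6 mm/s, each point covers only 1.2 mm of sliding, roughly a contact width, so the first peak may be the PDMS and trapped gel shearing before steady sliding begins. That would also repeat across batches and could vary with fat.

If the dip survives, my best guess is that fragments enter the contact and release oil, then accumulate and raise friction until fluid lubrication takes over. That oil may coalesce into a lasting film, so plot first ramps separately from any later ones. Protein fragments alone could also produce the dip.

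I'd spend the loadings like this:

- Use two at 20% fat, one per batch, with ten seconds per point and three ascending ramps without running in. A first-ramp dip that stays near 0.6 mm/s supports a speed-dependent mechanism. One that moves or vanishes suggests start-up or shear history. A lower, narrower peak on later ramps would fit an oil film, unless plain oil on fresh pins drifts similarly.
- Use two for holds at 0.6 mm/s, to see whether friction settles near 0.27.
- Use three for confocal, stopping before, at and after the dip on the first ramp. Stain with Nile Red and Fast Green, and compare the pin tracks with unsheared gel. Coalesced oil appearing at the dip would support oil release.
- Keep three for repeats, including 5% fat.

Also make a protein-only gel, matched for aqueous protein concentration and stirring. A dip there means oil isn't required.

If the tests are inconclusive, report the feature with individual curves and compare first ramps at higher speeds, noting that the gel may already be altered there.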